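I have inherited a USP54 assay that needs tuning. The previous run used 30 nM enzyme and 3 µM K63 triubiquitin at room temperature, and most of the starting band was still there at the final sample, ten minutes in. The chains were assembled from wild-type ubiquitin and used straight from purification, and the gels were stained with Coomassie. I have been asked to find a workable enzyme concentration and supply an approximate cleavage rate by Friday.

My instinct is to add enzyme and wait longer. Is there any reason not to? That would be a mistake with FlAsH-labeled chains, because FlAsH impairs USP54 and extra enzyme would cover up an artificially low rate. I would then need to remake them with TAMRA–maleimide on a proximal C-terminal cysteine and check them against plain chains.

These already are plain chains, though. The only dye involved is Coomassie, which meets the protein after the reaction is over. There is no label to interfere, and this is the right material for setting an enzyme concentration. I will titrate as usual.

First, I will hold triubiquitin at 3 µM in PBS with 5 mM DTT at room temperature. A sensible starting level of USP54 is 300 nM, ten times what was used, so I will bracket it with reactions at 100, 300 and 900 nM, plus one without enzyme.

Second, I will withdraw aliquots at 0, 1, 2, 5, 10, 30 and 60 minutes, stopping each in SDS sample buffer.

Third, I will run them on 4–12% Bis-Tris gels, stain, and measure the triubiquitin bands, making sure they are not saturated. Diubiquitin should build up, since USP54 cuts it more slowly.

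Fourth, I will keep the concentration that gives several points at low conversion and a clear decline afterward, shifting the sampling times if necessary.

Finally, I will divide each band by its time-zero value and fit the fractions to exp(−k_obs·t). I will hand over k_obs as a rough apparent rate, with both concentrations and the temperature beside it.

These gels cannot tell me which bond goes first, since either cut yields products of the same sizes. Nobody has asked for that, so the existing stock will do.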